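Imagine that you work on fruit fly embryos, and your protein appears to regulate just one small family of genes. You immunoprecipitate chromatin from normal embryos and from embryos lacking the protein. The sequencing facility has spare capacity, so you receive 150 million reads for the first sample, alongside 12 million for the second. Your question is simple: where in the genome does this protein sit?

Most people would hand MACS2 everything. Yet its scaling does not mimic shallower sequencing, and with this imbalance you might lose half your peaks. Instead, call five random subsets of about 15 million reads against the control. The evidence is thin, so call the whole library too, and prefer the subsets if they find more. Next, test completeness. Call the subsets again at p = 0.001, scaling to the larger sample, and keep peaks consistently passing an irreproducible discovery rate of 0.01 across pairs. Matching lists suggest your threshold wasn't hiding sites.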